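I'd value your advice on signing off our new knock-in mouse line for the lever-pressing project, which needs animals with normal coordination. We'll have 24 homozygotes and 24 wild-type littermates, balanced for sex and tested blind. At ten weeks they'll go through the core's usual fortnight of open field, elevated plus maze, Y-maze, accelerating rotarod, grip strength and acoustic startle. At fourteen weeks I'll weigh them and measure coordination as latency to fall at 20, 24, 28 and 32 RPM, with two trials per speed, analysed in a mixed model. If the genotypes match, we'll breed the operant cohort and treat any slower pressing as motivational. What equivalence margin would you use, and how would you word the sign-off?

A margin is only meaningful if a poorly coordinated mouse would score worse on your test. By fourteen weeks these animals will already have practised on the accelerating rotarod, and that learning can persist for weeks. A mild deficit that shows on first exposure could be trained away, particularly if both groups then reach the trial cutoff. I can't tell how likely that is for this line, but your ten-week records should show it at no extra cost.

Littermates, blinding and sex balance deal with the obvious confounds, weight can enter the model, and fatigue from the battery should be long gone. Precision is tighter. With 24 per group, the 90% interval will extend about half a between-animal standard deviation each way. If that deviation is 30% of the mean, a 25% margin gives roughly 80% power for truly identical genotypes, whereas 10% is out of reach. Even a pass leaves room for slower forelimb movement, so it cannot establish that slower pressing is motivational.

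I would prespecify ±25% of the wild-type mean, provided you can tolerate missing a smaller deficit, and require the 90% interval to fall inside it for both the fourteen-week test and the first accelerating session at ten weeks. A fourteen-week match with most trials at the cutoff, or ending almost immediately, should count as uninformative. If both comparisons pass, I would write: "Homozygotes and wild-type littermates showed equivalent rotarod latency within ±25%, on first exposure at ten weeks and on retesting at fourteen weeks (differences X and Y, with 90% intervals). The line is cleared for operant breeding. These results argue against a substantial gross coordination deficit, but do not by themselves identify the cause of any difference in pressing rate."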